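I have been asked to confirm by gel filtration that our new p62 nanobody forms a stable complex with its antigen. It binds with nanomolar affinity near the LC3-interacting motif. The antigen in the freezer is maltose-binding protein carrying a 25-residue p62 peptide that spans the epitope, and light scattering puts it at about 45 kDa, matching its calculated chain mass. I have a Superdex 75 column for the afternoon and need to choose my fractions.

The first thing to settle is whether this antigen has any assembly to lose. Full-length p62 polymerizes through PB1, and a nanobody bound as far away as the UBA domain can disrupt those oligomers. The complex then elutes later, near an assembly-defective mutant, despite the added nanobody. With that protein, I would run the mutant as a marker and search the late fractions.

My antigen, however, is a short peptide on a carrier. It has no PB1 domain, and its measured mass is that of a single chain. There is nothing to disassemble, so the usual expectation holds. Adding about 13 kDa should give a complex of roughly 58 kDa that elutes modestly earlier.

I will run antigen alone, nanobody alone and a mixture with a small molar excess of nanobody, all in the same buffer. I will collect across the antigen peak and just ahead of it, then check on a gel that both proteins travel together. An earlier peak containing both will answer the question I was given.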